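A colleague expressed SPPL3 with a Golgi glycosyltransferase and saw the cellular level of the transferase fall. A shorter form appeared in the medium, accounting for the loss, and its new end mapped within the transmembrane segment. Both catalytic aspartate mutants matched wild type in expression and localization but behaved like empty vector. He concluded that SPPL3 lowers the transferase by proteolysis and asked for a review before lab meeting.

The released fragment is the deciding detail. It begins within the transmembrane segment, where this protease cuts, and it accounts for the protein missing from the cells. The target itself is being cleaved.

Aspartate mutants can mislead when a protease changes the level of a partner that remains intact, especially when that level rises. The aspartates may then be helping to bind and protect the partner, and mutating either can remove protection along with catalysis. Separating those functions takes binding measurements and an inactive mutant that keeps both aspartates, such as a PAL-motif mutant.

Here there is no protected, uncut partner to explain. Wild type converts the full-length protein into a product, and the mutants fail to do so. The standard comparison answers his question, and he needs no further mutant.

He should quantify the cellular and secreted forms across independent transfections, show them beside the SPPL3 expression controls, and present his conclusion as written, noting that it applies to these co-expression conditions.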